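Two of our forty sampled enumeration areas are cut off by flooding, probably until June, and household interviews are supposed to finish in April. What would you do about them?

I'd keep both areas in the sample, finish the other 38 on schedule, and send a small team back in June. Flooded places often differ in poverty and access to services, so swapping in reachable ones would bias the results while hiding the gap.

Ask now for the extension, and reserve money for about a week of fieldwork with interviewers you have already trained. Use the same questionnaire, record interview dates, and anchor recall questions to the original period where you can. If your outcomes are seasonal or affected by flooding, show results with and without the late areas. Ask local officials where residents are, too, since households that have moved somewhere accessible could be interviewed in April.

If the deadline is fixed, go with 38. Treat the two as nonresponding clusters, adjust the weights within their strata, and state the omission. Losing 5% of clusters widens confidence intervals by only about 3%. If they hold about 5% of the population, even a 20-point difference there would shift your overall estimate by just one point.

The loss matters more if both sit in one small stratum that you report separately. In that case, push for June or try a short phone interview, bearing in mind that it misses households without phones. I'd use randomly drawn replacements only if your protocol already provides for them.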